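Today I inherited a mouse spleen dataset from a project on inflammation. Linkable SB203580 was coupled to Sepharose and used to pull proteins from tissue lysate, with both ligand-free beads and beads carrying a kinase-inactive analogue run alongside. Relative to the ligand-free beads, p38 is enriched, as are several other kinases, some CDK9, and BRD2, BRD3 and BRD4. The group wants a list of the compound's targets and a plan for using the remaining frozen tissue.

If I kept only the kinases and wrote off BRD4 as CDK9's companion, I could lose three real targets. Kinase inhibitors of quite different chemistry can enter bromodomain pockets without any recognizable acetyl-lysine mimic, and mice have the same BET family. I'll work in this order.

First comes the ligand's history. Linkable SB203580 is known to enrich all three proteins, although that is enrichment evidence only.

Second, my own data contain BRD2 and BRD3, which have no C-terminal motif for recruiting CDK9-cyclin T. This is my strongest clue. Had they been measurable in lysate but unenriched, with BRD4 accompanying CDK9 and cyclin T, I would have accepted indirect capture.

Third, I'll take background from the ligand-free beads. The inactive analogue may still bind bromodomains, so subtracting its hits could erase these proteins.

Fourth, all three go on the list now as "putative direct binder, probably through its bromodomains; indirect capture not excluded."

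Fifth, the spare tissue goes to three separate titrations: free SB203580, a BET inhibitor and a selective CDK9 inhibitor. Free compound removes targets and passengers alike, so it only establishes specificity. If the BET inhibitor removes the BRDs and they remain as CDK9 is displaced, direct binding is supported. Following CDK9's curve under its selective inhibitor would indicate indirect capture.

Sixth, I'll put the vehicle sample's flow-through over fresh beads to correct for depletion. Each protein's apparent Kd is its free-compound EC50 multiplied by its second pulldown intensity divided by its first.

Last, I'll check the site with tagged human BRD4 carrying Y97A or Y390A, which disrupt the first and second pockets respectively. If my validation beads bind both domains, a competitor that prefers one will look misleadingly weak, so I won't dismiss it on that basis.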